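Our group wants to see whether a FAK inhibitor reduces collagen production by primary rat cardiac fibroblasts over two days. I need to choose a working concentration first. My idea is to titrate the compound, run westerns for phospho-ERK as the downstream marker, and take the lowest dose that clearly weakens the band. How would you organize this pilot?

Choose the dose by loss of FAK-pY397, and measure ERK as a separate question. FAK inhibitors can send phospho-ERK above baseline, as 10 µM PF-573228 does in subconfluent Caco-2 cells in serum. Other labs see decreases or no change in other systems, so for your fibroblasts this is a risk to test. If you keep adding compound until the ERK band fades, you could go straight past a useful dose.

Run the titration at the density and serum level planned for the collagen experiment. Lyse at about one hour and at two days, with vehicle controls for each. Probe pY397, total FAK, phospho-ERK and total ERK, and express each phospho-to-total ratio relative to its control.

Where pY397 drops and phospho-ERK climbs, FAK is still being inhibited. Before saying that FAK inhibition caused the climb, see whether the two track across doses and whether knockdown or an unrelated inhibitor reproduces it. Take forward the lowest well-tolerated concentration that keeps pY397 clearly suppressed.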